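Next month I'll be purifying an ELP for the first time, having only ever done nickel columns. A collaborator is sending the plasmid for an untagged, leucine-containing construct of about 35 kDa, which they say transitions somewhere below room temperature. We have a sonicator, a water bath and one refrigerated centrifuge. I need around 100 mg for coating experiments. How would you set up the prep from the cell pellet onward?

Use inverse transition cycling, keeping everything ice-cold whenever the ELP should be dissolved. The usual beginner's loss is discarding it with the cell debris. Start with 2 to 3 litres of culture, as yields vary, and process one litre first.

Resuspend each litre's pellet in 30 mL of cold PBS. Sonicate in ice water for about three minutes of total pulse time, with 10 seconds on and 30 off. Chill thoroughly, add neutralised polyethyleneimine to 0.5% to precipitate DNA, and spin at 15,000 g for 20 minutes at 4°C in a prechilled rotor.

Warm the supernatant to 30 to 37°C, adding NaCl to 0.5 to 1 M if it does not cloud strongly. Spin for 15 minutes at about 30°C and keep the pellet, which may be a clear film. Dissolve it in 5 to 10 mL of ice-cold water, allowing an hour or overnight, then spin cold and keep the supernatant. Start with 2 minutes for this cold spin, going longer only if debris remains, because an ELP close to its transition can form small aggregates that gradually pellet even from a clear solution. Repeat for three cycles in total, cooling the centrifuge while the pellets dissolve.

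Dialyse against cold water, freeze-dry and weigh. Save every fraction for SDS-PAGE, using copper stain if Coomassie is faint. If the ELP stays with the debris, re-extract that pellet overnight in cold water, since less salt and greater dilution both raise the transition temperature.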